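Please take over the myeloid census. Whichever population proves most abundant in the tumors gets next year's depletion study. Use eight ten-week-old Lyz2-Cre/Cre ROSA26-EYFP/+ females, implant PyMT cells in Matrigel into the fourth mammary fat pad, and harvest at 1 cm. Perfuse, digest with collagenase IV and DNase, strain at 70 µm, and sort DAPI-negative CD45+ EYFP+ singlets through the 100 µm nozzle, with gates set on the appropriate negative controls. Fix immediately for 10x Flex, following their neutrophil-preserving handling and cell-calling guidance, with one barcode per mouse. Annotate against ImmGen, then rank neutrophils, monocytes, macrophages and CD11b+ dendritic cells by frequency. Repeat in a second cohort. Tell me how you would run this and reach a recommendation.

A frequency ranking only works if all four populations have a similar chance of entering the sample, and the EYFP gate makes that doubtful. Any myeloid cell that fails to turn yellow is discarded, which neither negative controls nor a second cohort would reveal. So where has this driver earned its reputation for efficiency? Mostly in healthy tissues, whereas you are sampling a tumor.

Reasoning only says that the rates might differ there. How they differ had to be measured, and the evidence so far is thin: most neutrophils in a mammary tumor can be unlabeled, despite homozygous Cre and good labeling in healthy blood, while roughly half of monocytes, macrophages and CD11b+ dendritic cells are marked. Neutrophils could thus lead in the tumor and lose in your census. This is unexplained, and not every lab sees it, so it needs checking here.

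I would drop EYFP from the gate and send all DAPI-negative CD45+ singlets to Flex. I would also identify each population by surface markers in a portion of each digest, recording its frequency and EYFP-positive share. The depletion study goes to whichever leads in both cohorts, counted regardless of EYFP.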